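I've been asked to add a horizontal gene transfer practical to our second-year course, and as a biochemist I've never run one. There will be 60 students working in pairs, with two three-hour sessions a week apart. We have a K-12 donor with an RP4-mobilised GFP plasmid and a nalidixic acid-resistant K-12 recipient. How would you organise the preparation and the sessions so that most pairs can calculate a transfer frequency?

I'd mate and plate in session one, then count in session two. Mate on agar, because RP4 transfers poorly in liquid.

1. Pilot it two or three weeks ahead to find dilutions giving 30 to 300 colonies. Confirm that the donor supplies the transfer genes, as S17-1 does, and is nalidixic acid sensitive.
2. Pour about 300 LB plates. Each pair needs one plain, three with the plasmid's antibiotic for donors, and four with that antibiotic plus 30 µg/mL nalidixic acid for transconjugants and controls.
3. On the day, grow both strains to OD600 about 0.5, wash away antibiotics and aliquot.
4. Students mix 500 µL of each, pellet, resuspend in 50 µL and spot onto a filter on well-dried plain agar. During an hour at 37°C, they label tubes and plates.
5. They vortex the filter in 1 mL saline, dilute tenfold serially and spread 100 µL of three dilutions per medium. Each parent goes on half of the remaining double-antibiotic plate.
6. Staff incubate the plates overnight, then refrigerate them.
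7. In session two, students count, check GFP under blue light, divide transconjugant CFU/mL by donor CFU/mL and pool their results.

Dilution errors are the usual failure, so demonstrate mixing and changing tips, and make a few spare sets of plates so everyone has something to count.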